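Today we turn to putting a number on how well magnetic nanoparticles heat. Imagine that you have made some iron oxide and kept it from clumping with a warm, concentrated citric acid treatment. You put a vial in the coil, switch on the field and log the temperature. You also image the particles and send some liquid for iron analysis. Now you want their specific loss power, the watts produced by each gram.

Most people divide the power by a mass calculated from total iron, which assumes that all the iron belongs to working particles. But citric acid eats into those particles, leaving dissolved complexes and fragments smaller than about three nanometers. The analyst counts them, although they hardly warm anything. They can easily make up half your iron, and then your particles look half as good as they are.

So let a magnetometer weigh the particles for you. Seal up a known volume of your final liquid, freeze it at, say, 250 kelvin, and sweep to about five tesla. Take away the diamagnetism of the water and holder. If the curve still climbs at high field, you are seeing paramagnetic iron, so don't use the top reading. Follow the straight part back to zero field. Where it meets the axis is the spontaneous moment.

Divide that moment by the aliquot volume and by sigma, the magnetization per kilogram of bare cores, and you have the magnetic oxide concentration. Match sigma to the size after treatment: about 50 A·m²/kg for seven to eight nanometers. A bulk value would flatter your result, and a coated-powder value needs its coating mass accounted for.

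Next, multiply the sample's heat capacity by its warming rate, allowing for background heating and losses. Divide by the grams of magnetic oxide in the vial. That is your specific loss power.

Now bring back the iron analysis. Multiply your oxide concentration by 0.70 and divide by total iron concentration to get the magnetic fraction. The same particles without citrate should give about one. If they don't, question sigma and your calibrations. A low fraction should also show up as a low-temperature upturn in field-cooled magnetization.

Do this for each batch, and state the fraction, field amplitude, frequency and sigma, whose uncertainty passes straight into your answer. Total iron still serves if the fraction is near one, or if you want heating per administered dose. And if you have no magnetometer, say that your figure is per total iron, a lower bound on the value per magnetic iron.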